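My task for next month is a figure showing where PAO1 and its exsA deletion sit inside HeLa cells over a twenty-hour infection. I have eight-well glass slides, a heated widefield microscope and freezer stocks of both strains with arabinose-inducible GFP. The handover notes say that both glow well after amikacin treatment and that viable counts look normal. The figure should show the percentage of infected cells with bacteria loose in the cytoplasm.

Neither reassurance in those notes tells me whether PAO1 behaves normally. Turning on this GFP with arabinose can cut effector secretion and cytoplasmic spread. The deletion has no spread to lose, so matching labels could shrink the very gap I am plotting. Normal host killing would not settle it either.

I will therefore put a type III secretion promoter GFP reporter into plasmid-free PAO1. The deletion cannot light that reporter, so it keeps its present construct and alone gets 1% arabinose at 3.5 hours, after amikacin at 3.

First I need a pilot, as the evidence covers only one construct in one background. I'll score PAO1 spread with each label. I'll also grow PAO1 with and without the inducible plasmid, each with and without arabinose, trigger secretion with 2 mm EGTA, where mm means millimolar, and run precipitated supernatants normalized to culture density. I can return to matching labels only if secretion and spread both hold up.

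My legend must say that PAO1 values describe bacteria expressing the secretion system, because silent vacuolar ones will escape detection.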